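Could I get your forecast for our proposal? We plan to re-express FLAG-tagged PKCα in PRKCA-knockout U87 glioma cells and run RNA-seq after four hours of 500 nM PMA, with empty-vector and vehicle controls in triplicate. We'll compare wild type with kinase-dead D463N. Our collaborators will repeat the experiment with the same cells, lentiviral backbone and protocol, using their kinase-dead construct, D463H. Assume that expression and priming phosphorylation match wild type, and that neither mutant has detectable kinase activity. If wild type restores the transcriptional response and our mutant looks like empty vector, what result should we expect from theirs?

Your wild-type and D463N results would seem to show that the response requires catalysis, in which case any inactive mutant should resemble empty vector. That inference holds only if the two substitutions leave otherwise equivalent proteins, so it is worth asking where they could diverge.

Abundance and maturation are the usual suspects with inactive PKC, but you have stipulated matched expression and priming. Residual activity is also excluded, as far as the assay can tell. Differences between laboratories should be modest with shared cells and methods, and although PMA will activate other PKC isoforms and RasGRPs, that background is present in the empty-vector controls too.

The identity of the substitution is harder to dismiss. D463 is the catalytic aspartate, and D463H is the characteristic mutation of chordoid glioma. Countless changes could inactivate PKCα, yet those tumours repeatedly select histidine at this one position. That pattern points to a function that simple loss of activity does not supply. Asparagine is close to aspartate in shape, whereas a bulkier imidazole could alter the kinase domain's conformation, its contacts with the regulatory region and the partners it binds.

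Your conditions give such a function a good chance to show itself. The protein is primed, its C1 domains can still bind PMA, and it will be recruited to membranes in a glial tumour cell, where it could act as a scaffold. There is no endogenous PKCα to inhibit, so a purely dominant-negative mutant might remain silent, but that mechanism poorly explains the selection for histidine. Indeed, some of the wild-type response may depend on an activated conformation that D463H can adopt and D463N cannot, although laboratories report mixed results on whether the two mutants behave differently.

I therefore expect their mutant to differ from yours and from empty vector, producing a substantial PMA response that probably overlaps the wild-type programme despite the absence of kinase activity. I am moderately confident of the divergence, and less so about how complete the rescue will be. In the proposal, present D463H as a separate test of noncatalytic signalling.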